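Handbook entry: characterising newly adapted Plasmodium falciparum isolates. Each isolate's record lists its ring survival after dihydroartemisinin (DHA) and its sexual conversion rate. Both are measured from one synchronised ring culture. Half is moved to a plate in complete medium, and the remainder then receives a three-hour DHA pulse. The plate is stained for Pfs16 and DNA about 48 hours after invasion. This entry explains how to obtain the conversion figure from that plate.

A hasty count would understate conversion if schizonts had ruptured and added new rings to the denominator. The marker itself is suitable here. Pfs16 needs confirmation when rings are exposed to DHA and stained within that cycle, because positivity can then rise without extra gametocytes developing. Our plate is separated before the drug is added, so score it normally.

1. Add the egress inhibitor ML10 before schizonts rupture, so that the population counted is the one that was plated.
2. Fix every isolate at the same age, since Pfs16 takes time to become detectable.
3. Include a sample without primary antibody to establish background fluorescence.
4. Find parasites by their DNA stain before viewing Pfs16, so that bright cells do not guide your choice of fields.
5. Calculate percentage conversion as 100 × Pfs16-positive parasites / all parasites. Count each schizont once, because it came from one ring.
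6. Record the value as baseline conversion, since it describes untreated parasites. No confirmatory culture is needed.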